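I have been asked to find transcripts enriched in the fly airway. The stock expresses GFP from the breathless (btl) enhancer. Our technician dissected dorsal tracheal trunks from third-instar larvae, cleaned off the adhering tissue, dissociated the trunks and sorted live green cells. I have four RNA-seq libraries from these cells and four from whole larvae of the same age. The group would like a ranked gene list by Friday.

What could have ended up in the collection tube? That matters with btl when the starting material is whole embryos. There the enhancer lights up midline, amnioserosa, lateral ectoderm and endoderm along with trachea, and a sorter takes anything bright enough. Tracheal markers then come out weakly enriched, and removing midline genes leaves the other tissues in the profile.

These cells, though, came from cleaned dorsal trunks. The tissue was chosen by its anatomy before it reached the instrument, so any fluorescence elsewhere in the animal stayed behind in the dissecting dish. I have no reason to look for a second label or to survey the enhancer's other domains.

I will run the ordinary analysis. I will check library quality and agreement among replicates, normalise the counts, and test sorted cells against whole larvae. Then I will keep enriched genes at a 5% false discovery rate and rank them by fold change. Friday's list can be described as transcripts enriched in larval dorsal trunk cells.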